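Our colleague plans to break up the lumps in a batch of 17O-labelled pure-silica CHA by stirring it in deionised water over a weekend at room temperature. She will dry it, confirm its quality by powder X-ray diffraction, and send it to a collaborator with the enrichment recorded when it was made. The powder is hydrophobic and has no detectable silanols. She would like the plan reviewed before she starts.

A diffraction pattern reports crystal order and does not measure which oxygen isotope is present. That matters because CHA exchanges framework oxygen with room-temperature liquid water, however hydrophobic or free of detectable silanols it is. Her weekend in ordinary water will take label out, and the pattern may hardly change. Adding 29Si NMR could reveal new silanols, but it would not give the enrichment either.

Her first option to try is to leave the labelled batch dry and use unlabelled CHA for any work in water. Retention in storage isn't established, so she should measure the enrichment before shipping.

If stirring is essential, she should split a small portion, give half the weekend treatment and leave half dry. After drying both identically, she should compare their 17O intensities per unit mass by short-flip-angle magic-angle-spinning NMR. A drop beyond measurement scatter is lost label.

Any powder that does go into water should leave the laboratory with a new value, measured dry against a standard of known enrichment.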